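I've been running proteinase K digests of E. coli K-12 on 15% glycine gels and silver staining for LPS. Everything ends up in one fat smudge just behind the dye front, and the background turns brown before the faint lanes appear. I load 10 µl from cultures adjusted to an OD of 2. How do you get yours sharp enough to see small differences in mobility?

Switch to Tricine SDS-PAGE and load less. K-12 makes no O antigen, so its LPS is small and runs with the SDS front on glycine gels. One main low band is expected, and Tricine can resolve the core variants within it.

- Use a 16.5% Tricine gel with a 4% stack, as long as your apparatus allows. Run at about 30 V through the stack, then 100 V, keeping it cool.
- Try 1, 2 and 5 µl of your digest, since overloading hides small shifts. If it is stringy or smears, digest again with about 0.5 mg/ml proteinase K at 60°C for an hour and spin before loading.
- Fix overnight in 40% ethanol and 5% acetic acid, then oxidise with 0.7% periodic acid in fixative for 5 to 10 minutes.
- Wash at least three times for 15 minutes in plenty of ultrapure water, because leftover periodate is a common cause of browning. Use clean glass trays, fresh silver reagent and fresh formaldehyde developer, and stop just before the intensity you want. Dispose of ammoniacal silver promptly, as it can become explosive on standing.

Run the parent beside each mutant, with a waaC or waaF strain as a truncated marker. Load more of the faint samples instead of developing longer. If the background persists, Pro-Q Emerald 300 is a good alternative stain.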